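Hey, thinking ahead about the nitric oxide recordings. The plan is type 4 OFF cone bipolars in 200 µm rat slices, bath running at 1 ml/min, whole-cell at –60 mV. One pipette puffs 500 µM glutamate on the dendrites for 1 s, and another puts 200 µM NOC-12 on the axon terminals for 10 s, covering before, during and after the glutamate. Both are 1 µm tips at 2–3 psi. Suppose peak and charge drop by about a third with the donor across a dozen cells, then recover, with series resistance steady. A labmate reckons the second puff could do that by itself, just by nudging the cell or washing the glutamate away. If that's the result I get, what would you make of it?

I'd read it as a real, reversible suppression of the glutamate response by the donor. The puff itself is an unlikely explanation with that arrangement.

To wash away enough glutamate, the second stream would have to compete with the first at the dendrites. Your pipettes are aimed at different plexiform layers, roughly 40–60 µm apart, with the inner nuclear layer between them. A 1 µm tip at 2–3 psi delivers very little fluid, and its flow falls off steeply with distance. Some donor may diffuse that far, but the glutamate pipette is right beside the dendrites and will dominate what they see, provided the donor pipette isn't pointing back at them.

Nudging would have to disturb the recording or move the dendrites out of the glutamate stream. A gentle puff at the far end of a cell embedded in a slice is poorly placed to do either. I'd expect movement to give erratic changes, often with jumps in holding current or access. A similar drop across a dozen cells, with recovery and steady series resistance, fits a drug effect much better.

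So I'd report that NOC-12 applied at the terminals reversibly reduces peak current and charge by about a third. When you come to attribute that specifically to NO, the usual control is fully decomposed donor from the same position, which also answers your labmate. I'd expect it to leave the response unchanged.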